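Can doing more of a useful thing leave you with less?

Water-attracting polymer chains grown on a hydrogel implant can prevent scarring when they are short. Grown into a thick layer, they wet perfectly but can cause more scarring than the bare gel, probably because the surface becomes rough.

In yeast, nicking DNA on each side of a repeated gene adds copies. Two strong nicks can add fewer than a strong nick with a weaker partner, possibly because simultaneous breaks obstruct repair. In each case, the best outcome comes short of maximum effort.

**Exercise**

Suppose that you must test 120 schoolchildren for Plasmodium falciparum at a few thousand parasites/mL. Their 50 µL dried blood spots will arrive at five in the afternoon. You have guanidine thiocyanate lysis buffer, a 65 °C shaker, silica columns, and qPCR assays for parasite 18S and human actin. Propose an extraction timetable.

**Solution**

The arrival time invites you to run lysis all night, and a process pushed that far may be past its best yield. Incubation time corresponds to chain length or nick strength. Parasite DNA is the real objective, and actin, like wetting, is merely easy to measure. Overshooting would classify infected children as uninfected.

The analogies supply neither a mechanism nor a time limit. It is a particular, unexplained fact of this system that overnight lysis at 65 °C can make low-density parasite DNA undetectable while human DNA recovery increases.

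Leave the spots dry until morning. Shake each batch in buffer at 65 °C for one hour, then bind, wash and elute without a break. Process a blank and a low-density positive spot alongside, and reject the negatives if the positive fails, however good actin looks. Assess any change of timetable against the one-hour method by the 18S Ct.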